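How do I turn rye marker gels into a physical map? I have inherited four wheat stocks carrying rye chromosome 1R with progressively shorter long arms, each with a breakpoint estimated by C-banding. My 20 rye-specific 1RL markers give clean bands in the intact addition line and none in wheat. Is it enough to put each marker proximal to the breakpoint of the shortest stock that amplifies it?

PCR detects a sequence anywhere in the genome, while a banding breakpoint describes just one chromosome. A surviving distal fragment can therefore fool your rule. Wheat deletion 1AL6, for example, amplifies some markers missing from the longer 1AL3.

First score everything, plus several well-spaced known distal markers, on all four stocks. Check that losses are nested, so that markers absent from a longer arm are absent from all shorter ones. If one stock reproducibly violates this for several markers, drop its breakpoint. Then apply your rule to the consistent stocks.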